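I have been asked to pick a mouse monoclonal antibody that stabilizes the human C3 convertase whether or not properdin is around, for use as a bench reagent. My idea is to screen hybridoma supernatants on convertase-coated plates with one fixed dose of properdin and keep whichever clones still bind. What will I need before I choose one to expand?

I need evidence of function. Most patient sera that stabilize only under properdin blockade still bind at 2 µg/mL properdin, which weakens their signal without abolishing it. Perhaps those antibodies compete for properdin's site, or perhaps they are independent but weak or scarce. I can't assume my monoclonals will either share or escape this behavior.

I'll add a few binders to normal human serum and measure stabilization by hemolysis, with and without Salp20 to block properdin. If any works only with Salp20, binding goes as my criterion. I'll expand a clone that stabilizes in both conditions.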